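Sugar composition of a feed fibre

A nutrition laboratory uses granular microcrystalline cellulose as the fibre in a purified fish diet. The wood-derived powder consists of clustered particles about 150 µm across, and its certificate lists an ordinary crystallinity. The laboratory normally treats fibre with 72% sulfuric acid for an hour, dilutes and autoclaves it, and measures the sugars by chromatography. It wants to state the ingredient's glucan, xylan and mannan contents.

Some coarse, agglomerated celluloses survive that hour partly undissolved, probably because acid enters them slowly. Glucan then reads low, exaggerating hemicellulose's share. Ordinary crystallinity offers no assurance.

Ball-mill the powder and extend swelling to four hours at room temperature. Use three accurately weighed portions of about 5 mg, dried after milling, each thoroughly wetted with 50 µL of 72% (w/w) acid. After swelling, carefully add 1.45 mL of water and autoclave with sugar recovery standards for one hour at 121 °C. Centrifuge, inspect for residue and analyse the liquid.

Each polymer's percentage equals 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Use 0.90 for hexoses and 0.88 for pentoses. Never rescale the total to 100%. Some 6–7% may remain missing, so check lignin and extractives and report the gap.

Support for four hours is limited, so run a one-hour swell and an easily hydrolysed control alongside. Extra glucose with unchanged xylose and mannose shows that an hour was inadequate, while declining xylose indicates degradation.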